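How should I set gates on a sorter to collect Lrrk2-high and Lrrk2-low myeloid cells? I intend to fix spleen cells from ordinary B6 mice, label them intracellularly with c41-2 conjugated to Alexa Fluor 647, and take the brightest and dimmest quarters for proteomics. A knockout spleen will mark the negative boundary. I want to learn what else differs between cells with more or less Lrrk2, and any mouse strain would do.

You would be sorting background. That antibody does bind mouse Lrrk2, but normal spleen cells have so little that they stain like knockouts. WT-Lrrk2 BAC transgenics give real myeloid signal. Quantify it as each population's median minus that of matching knockout cells prepared alongside, and describe your fractions as coming from an overexpressing line. Before booking sorts, titrate on two or three B6 and knockout spleens, with BAC cells as the positive control. As strain doesn't matter to you, sort from BAC mice once that control separates.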